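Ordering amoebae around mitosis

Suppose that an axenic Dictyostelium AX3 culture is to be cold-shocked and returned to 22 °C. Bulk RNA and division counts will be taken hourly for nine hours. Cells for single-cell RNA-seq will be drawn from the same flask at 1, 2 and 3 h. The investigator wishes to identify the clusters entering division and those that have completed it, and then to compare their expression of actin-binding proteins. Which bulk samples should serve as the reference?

Most investigators would begin with the samples leading into the first, most synchronous division, and here they would be right.

That choice can mislead when a cold-shock reference is applied to unsynchronized cells. In log-phase, axenic AX3 cultures, cytokinesis markers are enriched for genes peaking 5–7 h after release, before the second division, while growth markers match about 3 h. Such cells are reasonably staged by starting from those two windows.

In this design, however, the single cells come from the reference flask during its first division. They share its chilling, its recovery and its timing, so any effect of cold is present on both sides of the comparison. The later samples describe a division that these cells have not yet approached.

Locate the first division from the counts, group genes by their peak hour, and test each cluster's markers against those groups with a hypergeometric test. Confirm that the resulting order agrees with the collection times. Use the first run-up as the M/S reference, and the samples just after the rise in cell number for cells that have divided.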